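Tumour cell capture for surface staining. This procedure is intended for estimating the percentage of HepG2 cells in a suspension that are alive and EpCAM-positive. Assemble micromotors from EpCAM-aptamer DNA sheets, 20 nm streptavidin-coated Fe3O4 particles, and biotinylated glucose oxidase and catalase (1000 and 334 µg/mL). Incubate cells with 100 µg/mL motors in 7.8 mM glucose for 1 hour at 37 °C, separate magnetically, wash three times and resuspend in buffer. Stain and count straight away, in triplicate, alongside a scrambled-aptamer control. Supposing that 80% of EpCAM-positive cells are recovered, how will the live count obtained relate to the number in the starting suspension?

The live count depends on recovery and on whether the motors kill cells before staining. The main candidate is peroxide from glucose oxidase. If roughly 1 to 10 µg/mL of oxidase is carried into the incubation, initial production would be tens to hundreds of micromolar per minute, which would be harmful if it accumulated.

Catalase, however, is loaded alongside it at roughly one molecule per four or five oxidases. With each oxidase making roughly 50 to 100 peroxide molecules per second, and catalase clearing them at around 10⁷ per molar per second, peroxide should settle in the tens of micromolar or below. Killing HepG2 cells within an hour would generally take hundreds of micromolar to millimolar levels. Iron oxide adds little, because its radical-generating activity is weak at neutral pH and catalase competes for the peroxide. Any delayed apoptosis would mostly develop after counting.

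Oxygen could run short, since only about 0.2 mM is dissolved and catalase returns just half of what the oxidase uses. That shortage also slows peroxide production, however, and HepG2 cells tolerate an hour of hypoxia. With limited reaeration, most of the glucose should remain, and the roughly millimolar or smaller amount of gluconic acid is manageable in buffer.

The live count should therefore be about 80% of the live EpCAM-positive cells originally present, with little additional loss from toxicity. Dividing by 0.8 estimates the starting number, and dividing that by the total input count gives the required fraction, with the scrambled aptamer indicating nonspecific capture.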